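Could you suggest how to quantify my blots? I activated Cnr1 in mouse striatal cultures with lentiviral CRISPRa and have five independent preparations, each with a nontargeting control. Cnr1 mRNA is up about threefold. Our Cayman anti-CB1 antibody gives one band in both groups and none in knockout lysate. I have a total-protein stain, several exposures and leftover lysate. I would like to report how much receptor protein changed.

Ordinary densitometry of that band will answer your question.

Band choice matters when an antibody resolves several products of one gene. With the Immunogenes anti-CB1 antibody, activation in mouse neurons can raise a faint ~45 kDa band about two- to fivefold while the dominant ~33 kDa band stays level. The strongest band or the sum then hides the increase, despite knockout validation. Results differ between labs, so check that pattern yourself if you ever switch antibodies.

Your antibody gives one gene-dependent band in both groups, so you have no bands to choose between or pool.

1. Run a dilution series of the leftover lysate, and pick a load and exposure that keep both groups in the linear range.
2. Measure the band with identical boxes and subtract local background.
3. Divide each value by its lane's total-protein signal.
4. Divide by the control mean to obtain fold changes.
5. Compare the groups across your five preparations, keeping them paired.

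Report the estimate with a confidence interval. Protein need not rise by the same factor as mRNA.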